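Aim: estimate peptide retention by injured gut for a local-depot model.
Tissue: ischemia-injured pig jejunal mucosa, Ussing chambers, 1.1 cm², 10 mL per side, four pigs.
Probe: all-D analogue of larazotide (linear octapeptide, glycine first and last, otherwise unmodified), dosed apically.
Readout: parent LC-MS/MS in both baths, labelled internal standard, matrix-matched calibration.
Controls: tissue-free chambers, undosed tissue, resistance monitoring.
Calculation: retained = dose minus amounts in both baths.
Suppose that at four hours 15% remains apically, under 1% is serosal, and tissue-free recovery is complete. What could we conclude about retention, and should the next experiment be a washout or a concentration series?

The subtraction would assign about 84% of the dose to the tissue. How much tissue is that? An area of 1.1 cm² at roughly a millimetre thick gives about 0.1 mL, one hundredth of the apical bath. Holding 84% there while 15% remains in 10 mL requires a tissue concentration over 500 times that of the bath. Simple equilibration with tissue water would account for a percent at most. Very strong binding is possible, but would be surprising for a small peptide with little net charge.

Where else could the parent go? Complete tissue-free recovery rules out appreciable loss to the apparatus or instability in buffer. The labelled standard and matched calibration make ion suppression an unlikely explanation, and the serosal result excludes substantial passage of intact peptide that then persists. None of these tests for breakdown by tissue.

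Does the all-D design exclude that? Glycine is achiral, so it has no D form. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, which means the analogue keeps the same free Gly-Gly amino terminus and an unprotected carboxyl-terminal glycine. Neighbouring D residues may slow cleavage, but do not guarantee resistance; results differ between labs on whether such terminal glycines are still trimmed. Jejunal brush border is rich in exopeptidases, and injury releases cytosolic enzymes too. Removing one glycine makes the molecule invisible to the parent assay, so it is counted as retained.

A half-life of about 90 minutes would explain the entire loss. Enzymes act repeatedly, whereas a depot needs capacity for every missing molecule, so degradation is a serious alternative, though unproven. These numbers establish only tissue-dependent disappearance, with intact retention anywhere from zero to about 85%.

A concentration series would be ambiguous because both binding and enzymes saturate, and an empty washout could mean either tight binding or destruction. The next experiment should instead measure intact peptide in rinsed, promptly quenched tissue, with extraction recovery established by spiking. If substantial parent is there, proceed to washout. If little is there, drop the depot interpretation and look for clipped products in the baths.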